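Why might running a DNA editor for longer fail to give more edits? When a bacterial regulator is fused to a mutating enzyme to mark its binding sites, the marked fraction can rise and then fall. Cells with costly mutations are probably being outgrown.

In yeast, days of chromosome cutting by Cas9 leave about as many alterations per survivor as a few hours do. Most survivors have lost the Cas9 gene, probably escaping while those that kept cutting died. Both methods end up sampling whichever cells suffered least.

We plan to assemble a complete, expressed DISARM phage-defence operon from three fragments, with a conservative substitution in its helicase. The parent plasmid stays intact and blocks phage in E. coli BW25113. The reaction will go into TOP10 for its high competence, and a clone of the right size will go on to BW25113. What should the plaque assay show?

A transformation plate also displays only survivors. Should the active operon harm TOP10, colonies with disabled copies will be favoured, much as yeast without Cas9 are. A size check misses small lesions, so the assay could show little protection even if the substitution is harmless.

Whether TOP10 has this difficulty cannot be deduced. The precedent is a single BREX defence operon, which emerges mutated from the standard cloning strain DH10B but can be recovered correctly in its assay strain, ER2683. Sequencing wild-type assemblies recovered in both TOP10 and BW25113 would test the suspicion here.

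For the mutant, make BW25113 the first host, even at the price of fewer colonies. Read the entire plasmid from several, and assay an intact clone beside the wild type and empty vector.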